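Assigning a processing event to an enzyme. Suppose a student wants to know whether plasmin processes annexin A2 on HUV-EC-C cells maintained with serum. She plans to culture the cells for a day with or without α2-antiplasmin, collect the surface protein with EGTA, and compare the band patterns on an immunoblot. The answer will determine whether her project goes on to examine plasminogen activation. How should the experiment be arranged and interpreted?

Test α2-antiplasmin in the presence of chymostatin as well as by itself. Two activities on these cells generate fragments close to 33 kDa. The chymostatin-sensitive one dominates on unstripped cells, where a plasmin inhibitor hardly alters the band and invites a false negative. Chymostatin suppresses that fragment but reveals a slightly larger one and another around 31 kDa.

Strip the cells for 20 minutes at 4°C with 10 mM EGTA in Hank's solution lacking calcium and magnesium. Culture for 24 hours in 2% serum with no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin, or both. Elute again and blot with a C-terminal antibody against freshly made post-elution lysate. Include the medium, where the combination raises release and one fragment.

Each inhibitor weakens the surface fragment, whereas the pair leaves almost exclusively 36 kDa protein. The difference between chymostatin alone and the pair exposes the activity sensitive to plasmin inhibitors, which in this author's judgement is plasmin. The student should base her decision to pursue plasminogen activation on that comparison.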